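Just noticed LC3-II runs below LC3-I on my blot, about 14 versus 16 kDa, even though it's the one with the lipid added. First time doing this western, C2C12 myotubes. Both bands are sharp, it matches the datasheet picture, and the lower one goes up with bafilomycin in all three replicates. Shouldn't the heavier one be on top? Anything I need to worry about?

There's nothing to worry about: LC3-II normally runs below LC3-I. It is slightly heavier, but the attached phosphatidylethanolamine makes it more hydrophobic, which is thought to increase SDS binding and speed its migration. The 14 and 16 kDa values are only apparent sizes.

The consistent rise with bafilomycin supports your band assignment and shows that your myotubes have active autophagic flux.

For quantification, normalize LC3-II to total protein or a stable loading control, using an unsaturated exposure. That is more reliable than the LC3-II/LC3-I ratio, because antibodies often detect the two forms unequally. Run samples with and without bafilomycin on the same gel, and use the difference in LC3-II as your estimate of flux.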